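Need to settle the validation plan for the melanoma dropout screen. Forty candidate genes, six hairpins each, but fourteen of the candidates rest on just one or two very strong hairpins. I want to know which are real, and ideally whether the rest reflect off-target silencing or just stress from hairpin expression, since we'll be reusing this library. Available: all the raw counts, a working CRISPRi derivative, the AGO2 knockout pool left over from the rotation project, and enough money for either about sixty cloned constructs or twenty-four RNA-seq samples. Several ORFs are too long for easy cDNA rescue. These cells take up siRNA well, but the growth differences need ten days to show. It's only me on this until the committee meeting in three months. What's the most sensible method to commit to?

I'd commit to CRISPRi plus C911 hairpin controls in a 14-day fluorescent competition assay, since siRNA would fade too soon.

First I'll check the counts for dropout shared by unrelated hairpins with the same seed (guide positions 2 to 8). That's free and flags problems across the library.

Each of the fourteen genes then gets two sgRNAs, its strongest hairpin, and that hairpin's C911 version (bases 9 to 11 complemented). Two nontargeting and two essential-gene controls make sixty.

CRISPRi dropout with a harmless C911 means a real hit. A toxic C911 means an artifact, probably off-target silencing if its seed family also drops, and otherwise possibly stress. CRISPRi negatives need knockdown confirmed by qPCR.

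I'll skip the AGO2 pool, because AGO1 and AGO3 still support seed silencing, so persistent toxicity wouldn't prove stress. Hairpins can stay toxic even where seed-toxic siRNAs stop working. That may not hold in every line, so if you use the pool, first check that it rescues known seed-toxic hairpins in your library vector.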